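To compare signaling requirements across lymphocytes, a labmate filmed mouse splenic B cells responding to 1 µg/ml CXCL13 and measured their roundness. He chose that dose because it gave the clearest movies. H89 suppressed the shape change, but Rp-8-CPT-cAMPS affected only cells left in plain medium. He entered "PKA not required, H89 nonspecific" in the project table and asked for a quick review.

The dose that gives the clearest movies may also hide inhibition. Rp compounds compete with cAMP, so they can work at rest yet fail under strong stimulation. He should retest at 250–330 ng/ml CXCL13 without altering the antagonist, verify a clear vehicle response, and measure each change from its matching plain-medium control. A smaller change with antagonist would reopen the case for PKA.

Gi coupling is no counterargument, since CXCL12 produces a rapid, partly calcium-dependent cAMP rise in CEM T cells. B cells may differ, so he should image their cAMP too.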